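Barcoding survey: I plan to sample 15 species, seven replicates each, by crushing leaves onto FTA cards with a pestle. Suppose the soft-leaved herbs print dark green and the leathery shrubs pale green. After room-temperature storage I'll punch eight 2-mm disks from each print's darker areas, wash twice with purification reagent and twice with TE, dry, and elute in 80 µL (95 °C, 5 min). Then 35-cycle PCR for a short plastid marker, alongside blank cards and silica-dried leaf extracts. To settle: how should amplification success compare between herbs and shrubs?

Both groups should amplify well, since a short plastid marker needs very little template. Could the pale prints carry too little? Their green colour shows that cells broke and chloroplast contents reached the card, and each leaf cell holds hundreds of plastid genomes or more. Eight disks cover about 25 mm², equivalent to roughly 100,000 leaf cells. Even 1% transfer and 10% elution would leave roughly hundreds of copies per microlitre, while 35 cycles can detect tens to hundreds per reaction. A tenfold lighter print would therefore cost about three cycles, perhaps giving a fainter band. I expect similarly high amplification success in herbs and shrubs, and will press them as planned.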